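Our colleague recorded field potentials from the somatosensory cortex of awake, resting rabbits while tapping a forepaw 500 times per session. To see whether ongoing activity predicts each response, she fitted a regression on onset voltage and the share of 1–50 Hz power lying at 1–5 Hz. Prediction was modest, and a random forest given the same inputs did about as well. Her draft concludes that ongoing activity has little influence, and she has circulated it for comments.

The conclusion is premature, because both models saw the same narrow summary of the spectrum. Their agreement says nothing about information that the summary removed. The 1–5 Hz band was adopted for anesthetized animals, whereas quiet and active waking can differ up to about 20 Hz. In awake mouse barrel cortex, expect it to sacrifice around a third of what these predictors can explain. Whether rabbits behave similarly is uncertain, but her own data can settle that.

She should withhold 30% of each session and recompute the ratio from the two seconds before every tap, keeping the denominator fixed. The numerator should start at 1, 2 or 3 Hz and end anywhere from 5 to at least 40 Hz. She can retain her regression and choose the band by five-fold cross-validation on the remaining trials.

She should then compare the chosen and original bands on the withheld taps. An improvement counts if it exceeds two resampling standard errors and shuffling abolishes prediction. The revised draft should give the band beside every variance figure.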